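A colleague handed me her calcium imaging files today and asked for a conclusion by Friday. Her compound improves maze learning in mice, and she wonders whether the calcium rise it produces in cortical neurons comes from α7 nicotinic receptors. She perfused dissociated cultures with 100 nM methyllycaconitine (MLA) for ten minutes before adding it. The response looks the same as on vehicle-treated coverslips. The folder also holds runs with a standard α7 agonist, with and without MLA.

A hurried verdict of "inconclusive because she used MLA" would throw away a sound experiment. That objection belongs to injected animals, where even 10 mg/kg may leave most brain α7 receptors unoccupied. There I would pick something shown to fill nearly all of them, such as NS-6740. But her neurons sat in the antagonist solution, with no blood-brain barrier in the way, at a concentration well above what α7 inhibition requires.

So I'll do the ordinary analysis. I'll subtract background, calculate each cell's peak ΔF/F, average within coverslips, and compare conditions using independent cultures as replicates. I want a confidence interval on the MLA-to-vehicle ratio, since similar-looking traces could hide a partial reduction. Labs don't all get the same results with MLA, so I'll also open the standard-agonist runs and make sure that response disappeared.

If it did, and the ratio is tightly centered on one, I'll tell her that this calcium rise does not appear to require α7 activation. What drives the maze improvement remains a separate question.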